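Can an instrument make the thing it detects? In unheated electrospray with acetonitrile-rich solvent, a small amine may register mostly as a heavier ion bearing a solvent molecule, probably partly because drying is incomplete. The signal is strong, but that form arose during measurement. Any reactive step before detection can likewise change which species are present.

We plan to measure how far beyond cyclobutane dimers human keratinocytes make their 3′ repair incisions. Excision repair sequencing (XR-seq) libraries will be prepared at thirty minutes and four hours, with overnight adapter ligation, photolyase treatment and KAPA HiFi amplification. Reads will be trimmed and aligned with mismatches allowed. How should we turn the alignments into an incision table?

We too observe only what emerges from a reaction, so its side products can enter the table as native molecules. Amplification corresponds to the spray, faithful copies to the expected ion, and truncated copies to the solvent-bearing one.

KAPA HiFi can amplify fragments lacking the 3′ adapter, probably by mispriming where the insert matches the adapter's start. Trimming strips those bases, understating the distance by about three or more nucleotides and producing a spurious downstream motif. The heavier ion remains usable because its added mass is known, whereas these reads have lost an unknown length and cannot be corrected.

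1. Look up the three reference bases after each 3′ end, respecting strand.
2. At each read length, compare matches to the adapter's first three bases with chance, watching 20–24 nucleotides especially.
3. If matches are enriched, discard them at all lengths and from background sites.
4. Locate lesions using reads whose only mismatch is cytosine to thymine. Most should lie 4–10 nucleotides from the end, and any excess at 1–3 should shrink after filtering.
5. Build the table from the retained reads.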